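A bigger sodium-bound amino acid peak looks like evidence of more amino acid, or more sodium. In mass spectrometry of plasma, however, some such peaks grow when most sodium is removed. The probable reason is that sodium hampers the formation of the ions being counted.

Similarly, poor enzymatic digestion of concentrated plasma looks like inhibition by too much protein. The culprits are actually small solutes, and dialysing them away removes the trend. Both measurements change with the background while appearing to report on the target.

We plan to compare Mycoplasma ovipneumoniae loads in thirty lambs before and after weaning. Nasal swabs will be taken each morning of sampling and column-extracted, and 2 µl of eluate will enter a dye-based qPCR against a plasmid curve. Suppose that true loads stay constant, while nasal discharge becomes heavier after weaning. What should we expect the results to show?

The comparison changes the sample's background along with the condition under study. If that background restrains detection, the dirtier group reads lower.

- Mycoplasma DNA matches the amino acid or protein.
- Material collected with the mucus matches the sodium or small solutes.
- Amplification matches ionisation or digestion.

Loads may read low at both visits. If heavier discharge adds inhibition, which needs checking, they will seem to fall after weaning, and some lambs will appear to clear the infection.

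Nasal extracts can inhibit enough, despite the column, that a 1:10 dilution reveals several times more positives. Dilution helps whenever the inhibition it relieves outweighs the tenfold loss of target. Run both strengths at both visits. Where the gap is clearly under 3.3 cycles, or only the diluted well amplifies, multiply the diluted estimate by ten and check it with a further dilution. To follow carriage, use nasopharyngeal swabs, which give more target and less inhibition, since even diluted nasal extracts can miss most carriers.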